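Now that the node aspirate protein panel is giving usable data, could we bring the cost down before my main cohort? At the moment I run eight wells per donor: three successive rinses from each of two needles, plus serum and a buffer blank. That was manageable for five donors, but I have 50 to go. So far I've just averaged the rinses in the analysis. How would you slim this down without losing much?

I'd go to two wells per donor: one for the first rinse of the second needle, and one for serum. With a couple of buffer blanks and a shared QC pool in duplicate on each plate, that takes you from 400 wells to about 110, plus standards.

The first rinse usually holds most of the protein, so averaging in later ones tends to dilute the signal and add noise. Check this in your five donors by subtracting the blank, multiplying concentration by volume, and calculating each rinse's share of that needle's total for each analyte. If the first consistently holds around 80% or more and ranks donors as the total does, drop the others. If its share is lower or erratic, flush each needle three times with the same small aliquot, which improves recovery without adding volume.

Without suction, a second pass into the same node can give a richer, more consistent profile than the first, even if it looks bloodier, so pooling them may weaken your better sample. This may not hold in every setup, so compare your pilot's two first rinses on abundance, proteins detected and agreement between donors. If neither is better, pool them, which costs no extra wells. Freeze leftovers from each needle separately so that you can investigate odd results.

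Serum is worth keeping if you want to argue that a signal is enriched in the node, and diluting it to match (about 1:100 for a 1 mL rinse) shows what blood carryover could contribute. Otherwise, bank it and run only a subset, bringing you close to one well per donor. When comparing with your pilot donors, use their matching first-rinse values, as the old averages will read lower.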